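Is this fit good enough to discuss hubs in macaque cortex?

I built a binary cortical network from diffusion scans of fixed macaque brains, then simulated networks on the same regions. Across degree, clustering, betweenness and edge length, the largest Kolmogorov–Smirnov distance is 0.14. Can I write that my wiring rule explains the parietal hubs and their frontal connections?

Best answer: Not yet. In human networks, that score mainly reflects short-range structure. Swapping short edges for others of similar length disrupts clustering and is penalized heavily. Swapping long ones costs less, although it displaces hubs more.

Divide shared edges by empirical edges separately for short, middle and long connections, with cutoffs suited to macaques. Then rank-correlate simulated and observed regional degrees. Your claim needs good long-edge recovery and matching hubs.

The rewiring evidence comes from one human network, so check yours by comparing shortest-first with longest-first swaps.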